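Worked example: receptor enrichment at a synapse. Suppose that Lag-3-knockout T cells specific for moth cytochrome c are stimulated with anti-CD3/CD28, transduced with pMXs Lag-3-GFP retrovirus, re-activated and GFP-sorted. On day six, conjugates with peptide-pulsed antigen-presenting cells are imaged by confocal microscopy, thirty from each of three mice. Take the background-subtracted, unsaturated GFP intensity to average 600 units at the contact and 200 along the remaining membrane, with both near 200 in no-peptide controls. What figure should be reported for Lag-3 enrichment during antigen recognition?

Let's start with what the intensity measures, which is tagged Lag-3 per optical volume. Without recruitment, we would expect the contact to match the remaining membrane, just as it does without peptide. The presenting cell carries no GFP, so having two apposed membranes doesn't double our signal.

Could retroviral expression create the enrichment? Excess protein might aggregate or saturate binding sites, but the same construct gives an even distribution without peptide. Overexpression alone therefore can't explain the difference, although endogenous Lag-3 might give a somewhat different ratio.

We should also consider membrane folds and nearby vesicles, which confocal imaging cannot fully separate from the contact surface. Either could contribute after activation, but folding would have to triple the local membrane to explain everything, which is unlikely across the whole interface. We would need a membrane marker and surface staining only to claim an exact surface density.

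We therefore report 600/200, a threefold enrichment of Lag-3-GFP at the contact during antigen recognition, against about 1.0 without peptide. We calculate the ratio for each conjugate and summarise it across the three mice.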